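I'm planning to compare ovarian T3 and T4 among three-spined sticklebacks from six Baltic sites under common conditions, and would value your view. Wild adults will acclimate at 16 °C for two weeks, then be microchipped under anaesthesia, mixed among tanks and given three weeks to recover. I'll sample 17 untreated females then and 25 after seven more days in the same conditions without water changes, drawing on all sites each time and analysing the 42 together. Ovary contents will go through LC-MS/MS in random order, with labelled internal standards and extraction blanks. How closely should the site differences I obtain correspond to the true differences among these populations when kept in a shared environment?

I first ask what separates these fish besides origin. Tanks are shared, tagging is three weeks past, and labelled standards should correct site-related differences in extraction or ion suppression.

The extra week could shift hormones through water quality or ovarian maturation. But every site contributes on both dates, so a common shift largely cancels. If levels moved by 20% and two sites differed by 25 percentage points in their share of late samples, the bias would be only about 5%. Serious distortion would need a much larger shift or strongly site-specific responses, which seem unlikely after five weeks of settling.

I also wonder whether ovarian stage or wild history lingers. Sticklebacks produce successive clutches within days to weeks, so the sampled eggs should largely reflect captivity, although lasting developmental effects could remain.

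I therefore expect the measured differences to track the true shared-environment differences with little systematic bias. Precision is the main limit: with about seven females per site and, say, 30% individual variation, each pairwise difference has a standard error of roughly 16%. Large contrasts should show, while close rankings will be uncertain. I'd pool the fish, include date in the model, and avoid assuming the differences are genetic.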